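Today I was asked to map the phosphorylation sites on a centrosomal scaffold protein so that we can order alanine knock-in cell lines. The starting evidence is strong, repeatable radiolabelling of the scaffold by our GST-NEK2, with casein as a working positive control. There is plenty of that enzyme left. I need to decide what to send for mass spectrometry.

Before mapping anything, I need to know that NEK2 labels this scaffold without GST. A fusion preparation can phosphorylate extra substrates while handling casein normally, so we could build cell lines around sites that NEK2 itself ignores.

I'll cleave half a batch, clear away tag and protease, and compare it with the mock-treated half on both proteins, using equal molarities and linear conditions. If the background-corrected scaffold-to-casein ratio holds and kinase-dead enzyme is inactive, I'll submit the cleaved-enzyme reaction. If only scaffold labelling vanishes, it depended on the tagged preparation, and the knock-ins must wait.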